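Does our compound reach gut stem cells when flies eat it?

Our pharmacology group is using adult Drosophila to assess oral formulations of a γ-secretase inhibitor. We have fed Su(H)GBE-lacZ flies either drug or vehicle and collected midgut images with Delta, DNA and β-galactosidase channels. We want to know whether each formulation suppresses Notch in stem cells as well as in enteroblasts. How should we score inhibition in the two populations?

Each cell's brightness combines staining background with β-galactosidase accumulated from reporter transcription. With Su(H)GBE-lacZ, untreated stem cells contribute essentially background alone, although Notch is weakly active in them. An effective drug could therefore appear to do nothing there.

Repeat the feeding with E(spl)mβ-lacZ, which generally gives a dim stem cell signal that can fall, plus a strong enteroblast signal. Include reporter-free flies. Establish Notch dependence with RNAi in reporter flies, using esg-Gal4 and temperature-sensitive Gal80 and warming adults from 18°C to 29°C for up to seven days. Match temperature and reporter dosage across comparisons.

Classify progenitors by size and Delta. Using eroded three-dimensional masks, compute each cell's mean minus the median of corresponding reporter-free cells. First verify that RNAi nearly abolishes the stem cell signal, then ask whether the drug shifts values from vehicle towards that floor. Compare stem cells without bright neighbours, because losing enteroblasts also reduces spillover.

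β-galactosidase persists, so sample several times. Linearity is unproven, so a percentage loss of brightness cannot be read as percentage inhibition.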